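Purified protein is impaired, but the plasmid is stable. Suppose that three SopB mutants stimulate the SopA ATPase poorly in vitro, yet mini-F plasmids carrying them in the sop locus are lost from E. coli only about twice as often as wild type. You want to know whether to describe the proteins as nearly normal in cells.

The native locus hides most of this kind of defect. Poorly stimulating SopB variants add little loss there, but raise it hundreds of times when another plasmid supplies sopAB at about tenfold the native level. Switching to a constitutive promoter on the mini-F itself does not reveal them.

To fix this, move each operon, including its Shine-Dalgarno sequence, behind the lac promoter of a low-copy pSC101 vector. Pair it with a mini-F that has sopC but neither sopAB nor working ccdB. Choose a K-12 host without LacI, since the separation shrinks in a LacI-producing host with lower expression.

Pregrow selecting for both plasmids, then release mini-F selection at 37°C in M9 containing 0.4% glycerol, 1 µg/ml thiamine and 20 µg/ml leucine. Plate on LB at intervals, replica-plate to selective agar, and calculate loss per generation. Do this at least three times beside wild-type, partition-free and native-locus controls, with a SopA immunoblot.

Keep the twofold figure as the effect on the natural plasmid, and describe each protein's impairment from its two-plasmid loss rate.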